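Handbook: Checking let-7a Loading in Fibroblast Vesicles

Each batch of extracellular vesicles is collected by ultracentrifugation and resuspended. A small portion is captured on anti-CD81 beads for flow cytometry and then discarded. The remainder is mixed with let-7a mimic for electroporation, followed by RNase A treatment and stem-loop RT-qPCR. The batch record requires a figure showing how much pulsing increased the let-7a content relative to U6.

1. Establish what the mimic touches. Antibody beads present during loading adsorb mimic that can outlast cleanup and obscure uptake, which calls for blocking with poly(A) first. Here the beads leave with the cytometry portion, so follow the ordinary procedure.
2. Add mimic without carrier RNA. There is no bead surface to block, and carrier can lower the loading measured in suspended vesicles.
3. Split the mixture and pulse one half. The unpulsed half shows how much let-7a is detected without electroporation.
4. Digest, recover and store both halves in the same way. Unequal handling can shift either the cargo or U6 and distort the comparison.
5. Subtract the pulsed Ct from the unpulsed Ct for each target. Record E_let-7a^ΔCt_let-7a divided by E_U6^ΔCt_U6, with E being each assay's amplification factor per cycle. The U6 term corrects for differences in vesicle recovery.
6. Treat a pulsed aliquot with detergent plus nuclease. Enclosed RNA should become digestible, whereas a persistent signal suggests aggregates formed during the pulse. If the gain disappears, accept the recorded enrichment.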